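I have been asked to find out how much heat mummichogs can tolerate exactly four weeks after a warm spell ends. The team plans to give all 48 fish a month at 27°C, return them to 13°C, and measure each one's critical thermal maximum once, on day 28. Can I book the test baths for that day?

The routine is to wait a month and test, which can mislead if the result is meant to be a cold value independent of history. Mummichogs previously acclimated and tested warm still tolerate about 1°C more than those tested cold first. For that purpose, I would check the schedule against fish kept cold.

But our question is about day 28 after a warm spell, and every fish gets that history. Whatever lingers from the warmth belongs in the answer, and waiting longer would answer something else. I will book day 28.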